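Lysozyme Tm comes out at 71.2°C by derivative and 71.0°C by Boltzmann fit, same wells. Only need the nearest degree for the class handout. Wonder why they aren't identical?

Put 71°C on the handout. Nothing is wrong, and 0.2°C is good agreement between the two methods.

They differ because they estimate Tm in slightly different ways. The derivative finds the steepest point of the curve, which depends a little on smoothing and the spacing of the temperature readings. The Boltzmann fit finds the midpoint of a symmetrical sigmoid, which depends on the baselines and the range you fit. Real melts are slightly asymmetrical, so the two rarely coincide exactly.

If students will analyze their own curves, have them all use one method and tell them that a few tenths of a degree between methods is normal.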